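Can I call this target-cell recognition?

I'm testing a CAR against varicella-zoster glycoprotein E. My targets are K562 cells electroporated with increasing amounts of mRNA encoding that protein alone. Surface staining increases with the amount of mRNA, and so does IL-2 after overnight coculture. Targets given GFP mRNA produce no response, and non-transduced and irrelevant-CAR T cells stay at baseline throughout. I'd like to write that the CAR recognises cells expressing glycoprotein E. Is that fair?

Best answer: Yes, that is a fair reading. With an envelope protein as the antigen, the thing to ask is whether anything in the well makes virus particles. In productively infected cultures, released virions carry the protein and can activate a CAR themselves. A rising cytokine curve then calls for testing virions without targets and for separate evidence of cell recognition.

Your targets received mRNA for a single glycoprotein. There is no inoculum and no way to assemble progeny virus, so a purified-virion control would not help interpret this experiment.

Go ahead with the standard analysis. Plot IL-2 against surface staining, show the controls on the same axes, and repeat with independent T cell donors. The GFP targets cover the effects of electroporation and added RNA, the control T cells show that the response depends on your receptor, and the staining confirms that the antigen is accessible.

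You can write, "CAR T cells secreted IL-2 in response to glycoprotein E-expressing targets, and secretion increased with surface expression." Keep the claim to those targets, since infected cells would be a separate experiment.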